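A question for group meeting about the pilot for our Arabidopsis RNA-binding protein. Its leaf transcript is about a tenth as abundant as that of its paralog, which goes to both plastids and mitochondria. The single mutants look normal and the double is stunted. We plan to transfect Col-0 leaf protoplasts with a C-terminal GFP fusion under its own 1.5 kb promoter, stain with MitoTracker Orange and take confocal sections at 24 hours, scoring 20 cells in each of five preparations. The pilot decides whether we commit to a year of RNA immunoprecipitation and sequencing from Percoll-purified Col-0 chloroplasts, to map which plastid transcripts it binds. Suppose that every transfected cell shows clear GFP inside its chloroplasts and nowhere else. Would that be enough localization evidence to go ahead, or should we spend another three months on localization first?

What I need from this pilot is evidence that the protein enters chloroplasts, since that is where we would look for its RNA partners.

My first worry is the paralog. It reaches both organelles, and the stunted double mutant suggests overlapping function, so our protein might have a mitochondrial pool too. With a tenth as much transcript, a minor pool could fall below detection. But would finding it change the project? The protein would still be in chloroplasts, and its plastid targets would still be worth mapping. Some mitochondrial carryover through Percoll would also be manageable, because those reads can generally be assigned to their own genome. This worry limits what I can say about exclusivity or the cause of stunting, but leaves the decision intact.

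Could the chloroplast signal itself be false? A C-terminal tag leaves an N-terminal transit peptide free, and GFP does not enter plastids by itself. Transfection can overexpress even from a native promoter, but import is selective, and overload would more likely leave cytosolic signal than produce clean import in every cell. Chlorophyll bleed-through should appear equally in the untransfected cells in the same fields, so it would not explain a clear signal specific to transfected ones. Protein stuck on the envelope would give a rim, whereas this signal is inside.

Protoplasts are stressed, but these come from the same tissue and accession as our chloroplasts, and agreement across 100 cells from five preparations leaves little room for a sampling accident. Low abundance might make the immunoprecipitation demanding, but further localization would not improve its yield.

I am confident that this result would be enough. I would go ahead with the chloroplast immunoprecipitation and sequencing without spending the extra three months.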